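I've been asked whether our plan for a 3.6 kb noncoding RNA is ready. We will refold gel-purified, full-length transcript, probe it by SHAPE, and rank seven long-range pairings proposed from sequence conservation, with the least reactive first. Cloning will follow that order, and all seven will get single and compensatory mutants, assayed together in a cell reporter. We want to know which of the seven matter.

Broken molecules are the usual fear with a transcript this long, but gel purification deals with that.

What catches my eye is that candidates are scored on a property that real ones needn't have. When such a score controls admission to testing, unusual cases vanish and the survivors seem to vindicate the score. SHAPE describes the dominant refolded conformation, so a functional pairing can look reactive, probably because it forms briefly or needs protein. Even suboptimal sampling may miss it. If SHAPE were choosing my list, I would also fold without it and keep reactive candidates.

But the loss requires that something be rejected. This list comes from conservation, and the seventh entry gets the same assay as the first. A misleading reactivity can only change the day on which I clone it.

The plan is ready. I'll rank as proposed, build all seven sets, and judge each pairing by whether its compensatory mutant restores activity.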